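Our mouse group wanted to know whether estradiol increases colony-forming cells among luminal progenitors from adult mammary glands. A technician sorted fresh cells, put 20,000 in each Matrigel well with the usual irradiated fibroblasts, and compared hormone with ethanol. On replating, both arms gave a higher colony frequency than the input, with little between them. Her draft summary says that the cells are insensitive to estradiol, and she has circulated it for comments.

The rise in the ethanol arm makes that conclusion premature. In human cultures, irradiated fibroblasts can raise progenitor frequency nearly twofold and conceal most of estradiol's effect. The same may be happening here, so the hormone needs testing on densely seeded progenitors alone. Even the human evidence is slim and inconsistent between labs, and these conditions are not established for mouse cells.

1. Pilot survival without feeders, particularly because these cells are freshly isolated. Record input colony frequency for every sort.
2. Set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate and add 50,000 progenitors. To check for masking, prepare a second set with the same number plus 200,000 feeders.
3. Grow for one week in phenol red-free mammary medium containing 100 µg/mL bovine pituitary extract.
4. Omit the extract for week two, and apply ethanol, 10 nM estradiol, 500 nM fulvestrant, or estradiol with fulvestrant. Changing medium every two to three days is a sensible, unvalidated default.
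5. Dissociate, check viability and plate all arms identically on feeders.
6. Calculate frequency as colonies over epithelial cells plated. Calculate absolute expansion as final frequency times cells recovered, divided by the product of input frequency and cells seeded.
7. Move spare established gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours, then add estradiol or ethanol for 24 hours. Assay Pgr, Greb1, H19 and Esr1 together, and consider sampling on treatment day seven. Human cultures usually induce PGR, but not invariably, so do not dismiss these on flat Pgr and Tff1 alone.

A fulvestrant-sensitive gain that shrinks with feeders would support masking. If fulvestrant takes frequency below vehicle, consider residual estrogen or lost viability. If healthy feeder-free cultures stay near input with or without hormone, she can report no effect on frequency under those conditions.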